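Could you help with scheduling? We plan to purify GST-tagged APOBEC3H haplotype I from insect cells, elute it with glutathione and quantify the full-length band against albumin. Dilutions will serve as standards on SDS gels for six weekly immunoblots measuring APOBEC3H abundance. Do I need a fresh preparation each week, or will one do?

You'll be using a protein well after purifying it, and function can disappear along the way while the material remains. This fusion is a case in point: for unexplained reasons, elution can leave it with no detectable deaminase activity, so activity tests belong on fresh beads.

The loss can only mislead you if the readout depends on catalysis, though. Your standards will be denatured in SDS and detected by antibody, and will give the same signal whether or not they could still deaminate DNA.

One preparation will do. Elute as planned, quantify it, and freeze single-use aliquots in sample buffer. Run a dilution series on each blot, and read your samples within its linear range.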